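PET cell tracking is meant to reveal where injected cells go. They carry a radioactive metal, but those that die spill it, and it collects in bone. The scan then overstates their arrival there. In general, a durable label can turn up far from whatever first carried it.

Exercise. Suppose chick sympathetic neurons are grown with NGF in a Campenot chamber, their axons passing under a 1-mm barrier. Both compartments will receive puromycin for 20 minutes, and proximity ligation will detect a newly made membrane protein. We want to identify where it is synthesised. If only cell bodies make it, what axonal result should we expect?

Solution. The label has time to move and a path to follow, and wherever that holds, distant sites can acquire signal. Cell bodies here match the injected cells, and axons match bone, although no cell need die. Axons might therefore score positive and be wrongly credited with synthesis.

Do not count on a blank. In rat cortical neurons, somatic labelling can yield axonal puncta across 750 µm in 15 minutes, possibly by fast transport. Our chamber demands the same speed, so test it. Label only the axons, at the lower fluid level, fix promptly, and check that cell bodies remain negative. Label only cell bodies in sister cultures to measure outward crossover. If synthesis is purely somatic, axon-only labelling should match inhibitor-treated background.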